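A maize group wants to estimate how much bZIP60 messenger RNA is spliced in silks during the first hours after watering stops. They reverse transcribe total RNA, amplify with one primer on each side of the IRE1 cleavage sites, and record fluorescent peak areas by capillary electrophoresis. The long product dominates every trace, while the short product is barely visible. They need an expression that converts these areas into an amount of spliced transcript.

Begin with the two sources of short product. One is truly spliced RNA. The other is unspliced template, which can give a spliced-size product during PCR, probably because of its double hairpin. This is known for Arabidopsis, so its presence and size in maize must be checked.

Let p be the true spliced fraction, and let b be the fraction of unspliced template that appears as short product. Take S and U as the short and long molar signals, assigning half of any slower, probable heteroduplex peak to each. If both forms amplify equally and respond linearly, the observed fraction is

f = S / (S + U) = p + b(1 − p).

When p is large, the second term hardly matters. When p is zero, f still equals b in every replicate, so reading f directly reports splicing that never occurred.

To find b, we need template with p = 0. Genomic DNA supplies it, whereas water supplies no template at all. Amplify genomic replicates at roughly the samples' unspliced input, with the same primers, polymerase, cycling and capillary run. Rearranging gives

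Percent spliced = 100 × (f − b) / (1 − b).

Now test linearity by diluting the template. If U plateaus wherever S is detectable, f is inflated and we must use S alone. Process a series of roughly 1 to 1,000 copies of in vitro transcribed spliced RNA like the samples, and fit area against copies over the linear range. An interpolated value N, at cDNA dilution factor D from m micrograms of RNA, then gives

Spliced copies per microgram = N × D / m − B,

where B is the genomic signal converted to that same scale.

Finally, background varies, so require an uncorrected signal three standard deviations above its mean. DTT-treated tissue should pass easily, and IRE1-deficient tissue, if available, should correct to about zero. Lower values mean that no splicing was detected above background, although weaker activity remains possible.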